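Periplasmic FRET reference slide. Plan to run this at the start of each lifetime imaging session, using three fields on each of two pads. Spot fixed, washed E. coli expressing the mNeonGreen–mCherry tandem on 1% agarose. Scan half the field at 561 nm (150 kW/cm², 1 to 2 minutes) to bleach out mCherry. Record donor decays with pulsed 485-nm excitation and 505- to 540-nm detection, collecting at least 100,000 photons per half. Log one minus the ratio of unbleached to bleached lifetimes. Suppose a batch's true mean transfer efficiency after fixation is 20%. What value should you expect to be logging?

Transfer shortens the donor lifetime by the factor 1 − E, and destroying the acceptor restores the unquenched value. Use amplitude-weighted mean lifetimes, since these give the mean efficiency when tandems differ, including those with immature mCherry.

Could such an intense bleach alter mNeonGreen itself? The donor would need to absorb an appreciable dose, but its absorption peaks near 506 nm and is tiny at 561 nm, roughly a thousandth of mCherry's or less. Scanning exposes each spot only briefly, so a dose that removes mCherry should leave the donor essentially untouched. Any slight heating dissipates before recording, and losing a few donors would reduce brightness without changing the survivors' lifetime. The detection band excludes mCherry emission, and 100,000 photons per half is ample to resolve this change.

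If the bleached half reads roughly 3.0 ns, the unbleached half will read about 2.4 ns. Expect to log about 0.20, or 20%, with field-to-field scatter of roughly a couple of percentage points.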